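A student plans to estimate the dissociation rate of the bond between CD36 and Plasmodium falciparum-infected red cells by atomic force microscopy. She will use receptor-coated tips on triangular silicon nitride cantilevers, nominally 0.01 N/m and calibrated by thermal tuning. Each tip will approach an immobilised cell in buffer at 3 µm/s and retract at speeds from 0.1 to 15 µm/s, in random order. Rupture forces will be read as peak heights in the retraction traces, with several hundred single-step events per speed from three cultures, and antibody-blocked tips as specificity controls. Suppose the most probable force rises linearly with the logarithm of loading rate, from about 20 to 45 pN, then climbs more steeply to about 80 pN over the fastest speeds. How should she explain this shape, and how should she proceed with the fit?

For a single energy barrier, the Bell–Evans model predicts that rupture force rises linearly with the logarithm of loading rate. A second, steeper segment is therefore tempting to interpret as an inner barrier.

However, the cantilever also experiences viscous drag, which during retraction bends it in the same direction as adhesion. For a soft triangular lever near a surface, a rough estimate is one to a few piconewtons per µm/s. This is negligible at 0.1 µm/s but reaches tens of piconewtons at 15 µm/s, comparable to the whole extra rise. A force proportional to speed looks almost flat and then climbs sharply on a logarithmic axis, just as observed. Thermal calibration, random ordering and antibody blocking do not remove it.

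The effect depends on her choice of zero. Peaks measured from the resting or approach baseline include the speed-dependent drag, whereas measuring from the free retraction baseline just after rupture removes most of it. She should measure drag at each speed from curves without adhesion at similar heights, remembering that the approach–retraction gap contains contributions from both movements. Loading rates should come from the force–time slope just before rupture.

She should thus treat the upturn as probable drag unless her baseline already excludes it. After correction, if the points form one line, she should fit a single barrier and extrapolate the dissociation rate. A second barrier is worth considering only if the bend survives.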